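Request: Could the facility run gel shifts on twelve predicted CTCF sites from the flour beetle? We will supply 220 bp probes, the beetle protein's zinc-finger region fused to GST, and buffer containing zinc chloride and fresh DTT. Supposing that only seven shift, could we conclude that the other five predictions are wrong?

Reply: Oxidised or zinc-starved fingers are the customary suspects, but your buffer provides against both. Our concern is that a reduced preparation would be answering for the native molecule. Surrounding structure can add contacts or hold a binding surface in position, so some interactions vanish without it while others survive. A protein fragment purified in denaturant can similarly keep its strong binding motif working while largely losing its weak one, possibly because local structure never recovers.

Your seven positives would thus not vouch for the five blanks, and you might discard real sites.

In Drosophila, CTCF's isolated fingers miss sites that the full-length protein shifts. For the beetle this is only a suspicion, but it leaves your negatives inconclusive. Please clone the entire coding sequence as a GST fusion too; the fly version is active when made in E. coli. We will check its integrity and compare both constructs at equal molarity, alongside GST alone and an unrelated probe. Reject a prediction only if it stays unshifted throughout a full-length titration that shifts a confirmed site.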